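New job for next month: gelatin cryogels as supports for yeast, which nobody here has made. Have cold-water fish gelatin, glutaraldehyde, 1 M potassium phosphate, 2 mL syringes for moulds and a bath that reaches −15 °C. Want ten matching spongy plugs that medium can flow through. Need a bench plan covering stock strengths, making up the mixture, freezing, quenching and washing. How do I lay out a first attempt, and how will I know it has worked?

I'd start with 5% gelatin, 0.2% glutaraldehyde and 50 mM phosphate at pH 7. The mixture must freeze before it gels, because ice crystals form the pores.

Prepare 20% w/v gelatin and fresh 2% glutaraldehyde, handling the latter in a fume hood with gloves and goggles. For twelve 1 mL plugs, mix 3 mL gelatin, 7.2 mL water and 0.6 mL phosphate, then chill on ice. If the concentrated phosphate clouds the gelatin, mix until clear before going on, or the plugs may set unevenly. Add 1.2 mL cold glutaraldehyde last, mix for 15 seconds, fill chilled, capped syringes and immerse together at −15 °C for 16 to 24 hours.

Try two plugs first. They should turn opaque within about ten minutes. If they supercool, touch the liquid with an ice chip, and seed the whole batch that way for matching pores.

Thaw at room temperature, rinse, and quench in 0.1 M glycine at pH 7.5 to 8 for two hours. Flush with at least 20 volumes of sterile water and soak overnight. Sanitise in 70% ethanol, then rinse thoroughly with sterile medium.

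A good plug releases water when squeezed, springs back and lets medium drip through. Compare wet weights and drainage times to choose ten, and check that yeast grows normally beside a spare. Dense, jelly-like plugs set before freezing, so halve the glutaraldehyde or lower the pH to 6.5. Mushy ones need longer frozen or twice the glutaraldehyde.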